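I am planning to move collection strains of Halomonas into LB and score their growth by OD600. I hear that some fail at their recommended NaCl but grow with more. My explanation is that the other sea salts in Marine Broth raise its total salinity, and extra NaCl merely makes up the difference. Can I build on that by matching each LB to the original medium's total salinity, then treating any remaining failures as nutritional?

Your explanation is possible, but why these strains need extra NaCl is unknown. The media can also differ in particular salts, organic nutrients and pH, and failure at matched salinity would not establish a nutritional need.

You can rely on the remedy itself. Among strains listed at 5% or less that fail in LB, about three quarters grow when NaCl alone reaches 8%. Reserve nutritional claims for components whose addition restores growth, and build your plan on LB with 80 g total NaCl per litre, falling back to 20 g for poor growers.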